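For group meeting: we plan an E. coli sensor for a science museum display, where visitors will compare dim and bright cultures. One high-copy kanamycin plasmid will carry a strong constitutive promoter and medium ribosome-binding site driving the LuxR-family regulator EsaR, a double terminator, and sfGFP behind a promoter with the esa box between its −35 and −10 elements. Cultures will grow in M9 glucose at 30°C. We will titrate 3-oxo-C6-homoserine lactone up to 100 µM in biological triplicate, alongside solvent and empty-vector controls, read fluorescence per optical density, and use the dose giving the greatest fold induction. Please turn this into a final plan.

The circuit has to switch in the direction we expect, and EsaR is unusual for its family because it binds DNA without its signal and lets go when the signal arrives. With the esa box between the −35 and −10 elements, bound EsaR should obstruct RNA polymerase. We should therefore get dim cultures with solvent and bright ones with 3-oxo-C6-homoserine lactone, which suits the display.

Could we be making too much repressor? Strong expression from a high-copy plasmid may push the response toward higher doses, but titrating to 100 µM gives us plenty of room, and abundant EsaR helps keep the many reporter copies off. Burden could slow growth, though the medium ribosome-binding site and 30°C should temper it, and our density readings against the empty vector will reveal it. Readthrough into sfGFP seems unlikely to matter behind a double terminator.

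The signal can hydrolyze, but that is fairly slow in near-neutral M9, and sfGFP persists once made. E. coli produces no acyl-homoserine lactone of its own, so dense cultures should not switch themselves on. We might also worry that the best fold induction could pick a culture too faint to see. Here every dose shares the same uninduced baseline, so the greatest fold induction is also the greatest fluorescence per cell. Only a dose that badly inhibited growth would separate that from a bright tube, and we would see it in the optical densities. Visibility to visitors is less certain than switching, but high-copy sfGFP in a low-background medium gives us good odds.

We'll build the plasmid as designed and run the triplicate titration up to 100 µM in M9 glucose with kanamycin at 30°C, alongside the solvent and empty-vector controls. The dose with the greatest fold induction becomes our bright culture and its solvent partner our dim one, shown in sealed tubes under blue light through an amber filter.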